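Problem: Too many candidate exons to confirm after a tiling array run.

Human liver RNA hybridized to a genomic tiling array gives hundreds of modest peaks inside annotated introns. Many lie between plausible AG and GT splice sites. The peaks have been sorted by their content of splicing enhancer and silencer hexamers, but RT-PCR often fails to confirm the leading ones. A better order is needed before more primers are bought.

Likely cause: Motif content alone rewards any peak in a favorable region. Real exons tend to differ from their surroundings, particularly in silencers, while most pseudo-exons do not.

Fix: For each motif list, find the fraction of bases covered in the candidate (De), omitting 3 at each end. Find the same fraction in 100 intronic bases per side, pooled (Di), skipping the nearest 20 upstream and 6 downstream. Sort by (De − Di) / max(De, Di), using zero if both are zero. Retest peaks with negative silencer and positive enhancer values first.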